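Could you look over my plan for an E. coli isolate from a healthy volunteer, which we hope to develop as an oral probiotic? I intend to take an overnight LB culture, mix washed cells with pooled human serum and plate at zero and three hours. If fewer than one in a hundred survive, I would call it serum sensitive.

Add a second growth medium, because killing after LB cannot clear your isolate. Serum kills LB-grown E. coli Nissle 1917, yet the same strain multiplies in it after M9 glucose, and uncultured Nissle from mono-colonized mouse feces also resists.

Shake your isolate and Nissle for 24 hours at 37 °C, both in LB and in M9 with 0.5% glucose and 1 mM thiamine. Assay all four cultures, and trust killing only if Nissle reverses. If your isolate survives after either medium, call it potentially serum resistant.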